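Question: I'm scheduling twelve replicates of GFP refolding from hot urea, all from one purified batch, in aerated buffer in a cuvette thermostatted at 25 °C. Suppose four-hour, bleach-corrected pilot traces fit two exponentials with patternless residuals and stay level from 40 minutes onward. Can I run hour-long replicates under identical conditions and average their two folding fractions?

Best answer: Room temperature drift is the obvious worry, but your thermostat handles it.

The real question is whether you can fix the number of phases, since a mistaken assumption gets absorbed by whatever you fit. Voltage dyes, for instance, look too sensitive when calibrated with exaggerated sodium and chloride permeabilities. In GFP, a late phase, probably chromophore maturation, can supply 10–20% of recovery and be miscounted as slow folding.

That requires fluorescence to keep rising after folding ends. At the typical 0.02 min⁻¹, nearly half of that phase would still be to come at 40 minutes. Pilots that stay level from then to four hours leave no room for it in this batch. So yes, run for an hour, fit two exponentials, and average the fractions.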